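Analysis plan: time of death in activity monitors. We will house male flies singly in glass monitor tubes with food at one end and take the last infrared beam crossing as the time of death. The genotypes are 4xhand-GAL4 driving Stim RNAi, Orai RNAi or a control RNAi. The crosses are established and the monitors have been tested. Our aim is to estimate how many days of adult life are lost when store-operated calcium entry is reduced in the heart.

Before loading, we will remove both wings from every fly, controls included, on its eclosion day. These knockdowns also damage wings, probably because hand is expressed in wing hearts, and monitors cannot distinguish entrapment from cardiac death. The primary estimate will be the wingless control Kaplan–Meier median minus the wingless knockdown median. Retaining wings can inflate this deficit roughly 2.5-fold in vials. That figure is tentative and may differ in tubes, so winged groups will run alongside. We will cross-check the estimate with tinC-GAL4, which spares the wings.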